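How much of an effect survives without its supposed cause? I have been reading about acid and base fed into a shallow well to switch a surfactant on and off. The resulting vortices look surfactant-driven, but the feeds produce them even when no surfactant forms, possibly through buoyancy.

Likewise, the Gal4 driver that turns on transgenes in fly muscle can itself shrink responses to packets of neurotransmitter. Nobody knows why, but comparison with wild type blames the transgene. Each time, something accompanying the agent does the work.

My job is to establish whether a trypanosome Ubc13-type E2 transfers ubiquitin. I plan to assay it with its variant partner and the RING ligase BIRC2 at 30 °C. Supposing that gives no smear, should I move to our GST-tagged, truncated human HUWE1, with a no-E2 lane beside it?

I would be comparing something with nothing, which lumps a specific action together with everything that accompanies it. Here, carrying ubiquitin is my surfactant or transgene, and the rest of the protein is my feed or driver. There is slender but direct evidence that this HUWE1 construct can smear with an E2 variant lacking a catalytic cysteine, yet stay blank without it. I could end up calling a dead protein active.

So losing a smear on omission won't prove transfer. First I'll test charging for ten minutes with E1, ubiquitin and Mg-ATP, without ligase or partner, looking for an 8.5 kDa shift that reduction removes. Next I'll retry BIRC2 with and without the partner, checking for monoubiquitination and free chains, including di-ubiquitin near 17 kDa. Whichever ligase I use, I'll run a folded cysteine-to-alanine E2 at equal concentration. If that smears too, the assay cannot establish transfer.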